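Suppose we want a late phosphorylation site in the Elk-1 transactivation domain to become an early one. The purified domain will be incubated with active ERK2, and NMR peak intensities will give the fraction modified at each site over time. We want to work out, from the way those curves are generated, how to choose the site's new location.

Move the site to where an early site sits relative to the docking motifs. Docked kinase encounters each site at an effective concentration C. Approximately, the rate is k = aC, where a reflects local reactivity, and the modified fraction is 1 − exp(−kt). Half-time is therefore 0.69/k, and relocation works when differences in C dominate.

For JNK1 on purified c-JUN, local sequence outweighs downstream distance, though labs differ and a segment swap is needed to check. Here ERK2 acts on Elk-1, where position governs the rates. Design by position and measure the half-times as usual.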